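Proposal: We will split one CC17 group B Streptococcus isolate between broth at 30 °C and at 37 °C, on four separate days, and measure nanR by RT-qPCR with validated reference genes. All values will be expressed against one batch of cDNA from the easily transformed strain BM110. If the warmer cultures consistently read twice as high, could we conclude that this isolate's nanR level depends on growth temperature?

Review: I paused at the calibrator, because strains kept for convenience can lack machinery that their relatives have, making normal samples look exceptional. BM110 lacks SagCOH1II, a restriction-modification system that blocks transformation and raises nanR transcription through methylation in about 90% of CC17 isolates. Your isolate may well read high against it.

To mislead you, however, that baseline would have to enter your conclusion. You are dividing one temperature's value by the other's, and the same BM110 value sits beneath both, so it cancels exactly. Yes, the conclusion would hold for this isolate. Keep the calibrator and analyse the four paired differences in normalised Cq.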